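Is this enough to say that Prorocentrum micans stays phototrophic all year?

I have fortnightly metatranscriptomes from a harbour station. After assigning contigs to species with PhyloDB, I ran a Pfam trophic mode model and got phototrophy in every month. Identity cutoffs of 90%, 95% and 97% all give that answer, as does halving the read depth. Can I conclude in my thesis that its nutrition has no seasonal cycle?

Not yet, because all those runs used one reference. Transcripts with no close match there never enter your bin, whichever of those cutoffs or depths you choose. Their absence can flatten a seasonal pattern as well as invent one.

Run the same search against EukProt, after confirming that it includes your species, ideally from different source transcriptomes. Rebuild the profiles with the model's features, zeros for missing ones and the original training scaler. Drop those below its completeness requirement, then line up the monthly majority calls from the two databases. If only one shows a switch, your result is unresolved. Comparing recovered contigs and model features may explain why.

Even if they match, add up transcripts per million per KEGG pathway in both bins. Follow photosynthesis and carbon fixation through the year alongside digestion, autophagy and fatty acid degradation. Your species is known to ingest prey, and a lack of mixotrophic calls doesn't exclude that. You would need feeding assays to settle it.

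Evidence for database reversals is still narrow, so your own rerun is the best guide.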